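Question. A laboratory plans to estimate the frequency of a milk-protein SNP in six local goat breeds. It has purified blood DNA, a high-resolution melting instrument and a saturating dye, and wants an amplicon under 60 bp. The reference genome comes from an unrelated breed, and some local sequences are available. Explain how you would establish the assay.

Model answer. Genotypes will be inferred from a copied mixture whose starting sequences are incompletely known. If some sequences pass through a procedure less readily, their signal understates their presence. Human duplication junctions illustrate this: many are distinctive yet attract few accurate short reads, probably because they sequence badly.

Here primers cover most of the amplicon, so a neighbouring local variant will usually lie under one. The allele linked to it may be underamplified and its frequency underestimated.

Plant assays indicate that even a 5' mismatch can distort a heterozygote toward the homozygote of the perfectly matched allele, so goats warrant checking. I would align the local sequences and avoid variants along both entire primers. I would then screen about 24 animals across breeds, treating more than one reproducible heterozygote shape as a warning. Using external primers, I would sequence about 500 bp from each curve class. Since this SNP is essential, a variable primer site would mean moving the primer and validating again, or genotyping by sequencing.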